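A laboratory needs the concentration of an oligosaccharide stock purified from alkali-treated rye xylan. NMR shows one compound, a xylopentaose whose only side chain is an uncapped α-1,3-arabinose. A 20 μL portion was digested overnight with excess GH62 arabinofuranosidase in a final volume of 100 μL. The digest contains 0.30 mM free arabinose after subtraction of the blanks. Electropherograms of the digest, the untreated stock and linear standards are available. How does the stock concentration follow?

Begin with the origin of the signal. Each cleaved side chain gives one molecule of free arabinose. Let C be the stock concentration, n the number of arabinoses per molecule, f the fraction removed and D the dilution factor. The measured concentration is A = C × n × f / D, so C = A × D / (n × f).

The usual calculation sets f to 1 because enzyme is in excess. That can fail when a xylose next to the arabinose-bearing one also carries arabinose or glucuronic acid. Such arabinose can survive long digestion with ample GH62, although GH51 still removes it. A sugar capping the arabinose also protects it. In either case, assuming complete release would underestimate C.

Here, NMR shows just one side chain, and it is uncapped. The neighbouring xyloses must be bare, so the usual calculation applies and GH62 is sufficient.

1. Set n = 1 from the NMR assignment, and take f = 1.
2. Confirm completion in the existing traces. The peak in the untreated stock should have disappeared, and the product should migrate with linear xylopentaose. Locate the starting peak from the untreated sample, because branched oligosaccharides do not migrate by sugar count.
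3. Calculate the dilution as D = 100 / 20 = 5.
4. Substitute the values to obtain C = 0.30 × 5 / (1 × 1) = 1.5 mM.

Evidence on blocking by neighbours is limited, and laboratories report mixed results, so check your enzyme on known isolated and adjacent substitutions before extending this calculation to more heavily decorated compounds. For this stock, the routine completion check is enough. Once it passes, report 1.5 mM.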